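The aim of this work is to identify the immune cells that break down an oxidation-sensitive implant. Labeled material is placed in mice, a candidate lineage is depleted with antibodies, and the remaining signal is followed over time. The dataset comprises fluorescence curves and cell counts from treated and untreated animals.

Such curves arise as recruited cells release oxidants and labeled fragments leave the implant. A small, constantly renewed population may sustain that process, so unchanged degradation after depletion will not be interpreted as dispensability or compensation.

1. We will normalize signals to an early baseline and record half-life and any plateau.

2. For each targeted lineage, we will divide treated by control explant counts, both early and near the control half-life. Neutrophil staining will include intracellular Ly6G.

3. The first decisive test will compare mice lacking gp91phox, and thus the phagocyte oxidative burst, with sex- and background-matched controls.

4. The second will follow irradiated, stem cell-transplanted hosts, sampling implants while stable and as breakdown starts.

5. A hydrolytically degrading material will be checked for equal loss in irradiated and healthy hosts.

Blocked degradation in step 3 and resumption with neutrophil arrival in step 4 will together support a key role for functional neutrophils. Experience with this approach is limited, and a lineage-specific claim will require neutrophil-restricted deletion or rescue with normal neutrophils.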